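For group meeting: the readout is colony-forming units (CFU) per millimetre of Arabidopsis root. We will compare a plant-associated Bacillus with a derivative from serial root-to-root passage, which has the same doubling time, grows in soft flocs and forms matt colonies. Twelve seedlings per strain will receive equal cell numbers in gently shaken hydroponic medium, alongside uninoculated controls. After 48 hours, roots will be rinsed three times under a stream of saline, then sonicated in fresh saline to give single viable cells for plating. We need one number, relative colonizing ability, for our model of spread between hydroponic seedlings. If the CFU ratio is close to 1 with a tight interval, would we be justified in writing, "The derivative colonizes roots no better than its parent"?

The sentence requires CFU recovered after rinsing to represent the root population equally well for both strains.

Flocs could lower the count by making many cells plate as one colony, but sonication to single viable cells removes that problem. Equal inocula and doubling times exclude a simple numerical head start, normalizing to length allows for root size, and uninoculated controls reveal background contamination.

The rinse, however, comes before sonication, so whatever it removes is never counted. The derivative grows in soft flocs, and its matt colonies suggest an altered surface or matrix. Root-to-root passage may therefore have selected for building aggregates on the root. These could stay in place under gentle shaking yet shear away under a stream of saline, leaving a firmly attached layer much like the parent's. If the derivative carried three times as many cells but lost two thirds of them, while the parent lost few, the ratio would be about 1. Consistent rinsing could also give a tight interval, since replication does not reveal a systematic loss.

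Such loss has not been measured, but nothing stated excludes it. Nor can the lost cells be dismissed as irrelevant, because the modelled seedlings are never rinsed, and loosely held aggregates may be the very material that reaches the next root.

A ratio near 1 would thus support only "similar numbers of rinse-resistant CFU per millimetre at 48 hours", and would not justify the proposed sentence. The plan should be to lift each root out with one gentle dip to remove carried-over medium, then collect the three stream rinses and sonicate and plate them separately from the root. The model should use the strain ratio of root plus rinse CFU per millimetre, and "no better" is warranted for this 48-hour assay only if that ratio is also close to 1.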